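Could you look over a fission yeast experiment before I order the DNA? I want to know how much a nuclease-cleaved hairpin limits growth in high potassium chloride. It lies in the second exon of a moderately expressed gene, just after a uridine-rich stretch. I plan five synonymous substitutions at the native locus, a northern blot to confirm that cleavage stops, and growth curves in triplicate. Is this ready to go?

I would add to it first. Your edit preserves the message for one reader, the ribosome, but other machinery reads the same letters. Whenever a sequence is rewritten to escape one processing system, it may become a substrate for another, and the two changes can partly cancel.

Your first intron provides a splice donor, and the uridine-rich stretch could favour an acceptor created by the substitutions. In budding yeast, such an acceptor can weaken rescue, probably by diverting RNA into spliceosome-mediated decay. The evidence comes from one gene, so in your organism this is only a suspicion. If it holds, the blot will show no cleavage while the growth curves make the hairpin seem less important than it is.

Before ordering, look for any new pyrimidine followed by adenine and guanine, especially just after that stretch, and choose codons that avoid it. Order an in-frame deletion of a few codons at the hairpin tip too, and verify that its protein functions. Run RT-PCR from upstream of the donor to beyond the edit, and sequence unexpected products. If the substitution rescues less, test whether disabling the donor closes the gap. Because that also disrupts your normal intron, include donor-only and deletion-plus-donor controls, and expect that test to be uninformative if the protein is lost. Take your estimate from an allele with no new junctions.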